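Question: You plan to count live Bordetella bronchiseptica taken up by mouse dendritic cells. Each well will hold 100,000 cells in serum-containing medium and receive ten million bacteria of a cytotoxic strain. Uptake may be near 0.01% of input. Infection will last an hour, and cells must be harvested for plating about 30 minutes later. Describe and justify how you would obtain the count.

Model answer: Plating a lysate discards all information about position, and the event sought is rare. Under those conditions, even a little material resting on a structure can outweigh what has entered it. Reporter delivery to epithelial sheets shows this: a few positive cells lying on top are scored by flow cytometry as members of the sheet.

Bacteria clinging to dendritic cells would likewise inflate uptake. Washing will not remove them all, so I would kill them with gentamicin, which enters intact cells poorly. Even a 99.9% kill leaves 10,000 bacteria before washing, against a signal of 1,000.

In macrophage assays, clearing this species in 30 minutes can take about 1 mg/mL, ten times the customary enteric dose. I would suspect a similar need here and test it, exposing the whole inoculum in cell-free assay medium to 0.25–2 mg/mL for 30 minutes. After washing out the drug and plating each entire sample, I would choose the lowest dose that consistently gives no colonies. I would also infect without centrifugation, since forced contact speeds macrophage damage and may make dendritic cells leaky too. Before lysis, lactate dehydrogenase release should be no higher than in uninfected wells.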